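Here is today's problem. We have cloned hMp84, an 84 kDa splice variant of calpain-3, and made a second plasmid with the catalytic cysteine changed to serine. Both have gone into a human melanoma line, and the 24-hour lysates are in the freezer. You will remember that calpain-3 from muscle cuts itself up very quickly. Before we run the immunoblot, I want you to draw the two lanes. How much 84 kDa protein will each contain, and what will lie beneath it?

Draw two substantial, comparable 84 kDa bands. Beneath both, draw matching fragments, including a major one near 60 kDa, equal or somewhat lighter in the mutant.

Many of you drew a shredded wild type beside an intact mutant. But the mutation removes only the cutting that the enzyme does itself. Its cleavage sites remain available to other proteases. You also borrowed the speed of autolysis from muscle, although splicing can change it.

The evidence for my drawing is limited and qualitative, and the other proteases are only inferred, so we will check. Run empty vector beside both constructs at matched times, keeping attached and floating cells separate. Lyse a parallel dish directly in denaturing buffer to exclude breakdown during extraction. Then divide fragment signal by fragment plus full-length signal. An unchanged fraction in the mutant points to other proteases, a partial drop suggests both routes, and fragments that vanish needed the construct's activity.

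Finally, test substrate cleavage. These lanes can look alike even though essentially only the wild type harms the cells.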